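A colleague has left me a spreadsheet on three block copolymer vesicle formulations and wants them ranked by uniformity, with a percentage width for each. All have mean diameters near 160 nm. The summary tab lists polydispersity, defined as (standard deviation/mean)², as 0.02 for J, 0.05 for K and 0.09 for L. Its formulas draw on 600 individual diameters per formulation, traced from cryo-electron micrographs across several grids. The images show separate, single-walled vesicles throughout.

Can I simply take square roots and rank these? That goes wrong when polydispersity comes from dynamic light scattering, where it is inferred from faint curvature in an intensity-weighted decay. Aggregates and overlooked small spheres can then make a low value misleading or reverse the order of similar batches.

These values were calculated from vesicles measured one at a time. There are several hundred per formulation, the specimens were frozen without drying, and the morphology is visible. The square root is the relative standard deviation by definition, so the ordinary calculation holds and I need no further measurement.

For J, √0.02 gives about 14%. For K, √0.05 gives about 22%, and for L, √0.09 gives 30%. With 600 diameters each, those gaps are far larger than the counting uncertainty.

I will report J as the most uniform and relatively narrow, K as intermediate and L as broad. The table will give each mean, standard deviation and count, with a caption identifying them as number-based cryo-electron microscopy measurements. It can go back this afternoon.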